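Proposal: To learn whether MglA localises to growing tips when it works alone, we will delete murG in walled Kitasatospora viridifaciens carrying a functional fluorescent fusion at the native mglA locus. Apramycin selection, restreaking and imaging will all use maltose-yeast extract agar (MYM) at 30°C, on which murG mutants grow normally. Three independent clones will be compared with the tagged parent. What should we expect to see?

Review: The medium for making the strain is justified by how the strain behaves once made. That is evidence about survivors, and says little about whether a cell that has just lost the gene can give rise to a colony. When those two abilities differ, a perfectly healthy mutant never turns up.

They do differ for murG in this organism, so I expect you to have no deletion to image. Any resistant colonies are likely to retain the gene, and could be mistaken for evidence that removing MurG leaves MglA's position unchanged. Osmotic induction of mglA might explain the dependence on medium, but this is untested and the cause remains unknown.

Select the deletion on high-sucrose LPMA and reserve MYM for afterwards. LPMA contains 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, with 25 mM magnesium chloride and 5% horse serum added after autoclaving. Use it through restreaking and screening for backbone loss. Because the cells carry several chromosomes, require sensitive PCR to show that no intact murG remains. Then move the clones promptly to MYM, check that they form hyphae, and image them beside the parent there.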